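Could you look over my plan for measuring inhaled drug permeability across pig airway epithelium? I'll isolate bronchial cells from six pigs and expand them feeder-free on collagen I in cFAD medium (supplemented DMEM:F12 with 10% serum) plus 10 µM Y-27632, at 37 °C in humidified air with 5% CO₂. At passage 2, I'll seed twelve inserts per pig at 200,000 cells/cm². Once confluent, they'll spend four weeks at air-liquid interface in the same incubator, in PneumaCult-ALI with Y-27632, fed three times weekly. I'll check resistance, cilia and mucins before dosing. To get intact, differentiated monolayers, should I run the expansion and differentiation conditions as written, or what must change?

It helps to ask what each ingredient might do beyond its intended job. Serum supports growth, but it can also encourage fibroblasts and push airway cells towards a flat, squamous state. Here the exposure lasts only until passage 2, and collagen I with Y-27632 favours attachment and proliferation of basal cells, the progenitors you need. Such a short expansion also gives little reason to add feeders.

Y-27632 deserves the closest look, because you keep it during differentiation, when it is often withdrawn. It inhibits ROCK, reducing the tension in the cell skeleton, so it could affect junctions or the balance of mature cell types. However, it also helps cells survive and stay attached, and it does not generally prevent them responding to air exposure and differentiation medium. Cells expanded with it may rely on that support, so withdrawal carries its own risk of gaps in the sheet. Nothing you describe makes removal the safer choice, and your resistance, cilia and mucin checks address the ways it could matter.

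The incubator supplies more oxygen than many tissues experience, but airway surfaces normally meet air, and two passages allow little time for cumulative stress. Lowering oxygen could also hinder ciliation. The 5% CO₂ suits these buffered media, while humidity protects the exposed surface from drying.

Your seeding density should give prompt confluence, and you sensibly wait for that before lifting to air. Four weeks with three feeds a week is a reasonable allowance for cilia and mucus to develop. Six pigs provide biological replication, with twelve inserts each leaving room for an occasional leaky one.

Run the expansion and differentiation conditions as written, including Y-27632 at both stages. I am reasonably confident you will obtain intact, differentiated epithelium, and the checks you already plan before dosing are sufficient.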